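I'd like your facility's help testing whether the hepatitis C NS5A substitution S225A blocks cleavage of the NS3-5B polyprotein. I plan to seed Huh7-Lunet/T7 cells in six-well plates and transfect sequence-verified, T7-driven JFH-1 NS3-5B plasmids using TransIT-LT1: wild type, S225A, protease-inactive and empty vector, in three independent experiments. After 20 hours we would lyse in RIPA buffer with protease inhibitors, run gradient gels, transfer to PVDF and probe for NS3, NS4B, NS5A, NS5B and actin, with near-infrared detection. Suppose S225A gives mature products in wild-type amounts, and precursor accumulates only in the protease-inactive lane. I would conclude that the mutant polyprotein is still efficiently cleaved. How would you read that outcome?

What would these blots look like if S225A really blocked cleavage? The antibodies recognize their epitopes in both free proteins and precursors, so size carries the information. A block on either side of NS5A should deplete the corresponding mature products and move signal into larger species, such as NS4B-5A or NS5A-5B. Probing NS5A and both neighbours covers those possibilities.

Could a precursor be present but invisible? Large, membrane-associated proteins can extract or transfer poorly, but the protease-inactive lane shows that this workflow detects uncleaved material. A mutant precursor might instead be degraded quickly, although substantial loss by that route should also reduce the mature products, and you find wild-type amounts. Cleavage after lysis is conceivable because ordinary inhibitor cocktails do not reliably stop NS3. Still, dilution into RIPA makes it an unlikely explanation for complete, normal-looking processing. Empty vector addresses cross-reacting host bands, and the inactive protease addresses cleavage by host enzymes.

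Serine 225 influences NS5A hyperphosphorylation, so I would not be surprised by a weaker upper band in the NS5A doublet. That small shift is easily distinguished from an uncleaved fusion carrying tens of extra kilodaltons. The substitution can also impair replication, but here T7 polymerase drives expression independently of viral replication, so that should not distort protein supply.

Finally, a 20-hour sample reflects accumulated protein and could miss a modest delay in cleavage. That would matter for a claim of identical kinetics, but your question is whether processing is blocked, and normal product levels without precursor answer it.

I would go ahead as planned and read that outcome as showing that the S225A polyprotein is still efficiently cleaved in this system. I am confident that the risk of overlooking a substantial processing defect is low.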